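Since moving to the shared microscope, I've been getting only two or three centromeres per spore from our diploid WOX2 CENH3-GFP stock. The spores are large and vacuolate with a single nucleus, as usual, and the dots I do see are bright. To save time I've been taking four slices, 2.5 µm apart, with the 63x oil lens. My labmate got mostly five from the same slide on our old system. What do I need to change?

Reduce your z-step to about 0.3 to 0.5 µm. A 63x oil lens has a focal depth of under a micron, so 2.5 µm steps miss centromeres between slices. Bright dots and your labmate's counts both suggest the line is fine.

Set the limits just above and below the whole nucleus, usually about 15 to 25 slices, and count by scrolling through the stack, because projections can merge dots. To save time, crop tightly and reduce averaging or exposure.

Try ten spores this way. Most should show five, with an occasional four where two centromeres touch. If counts stay low, check that pixels are about 0.1 µm and, on a confocal, that the pinhole is near 1 Airy unit. Redo any counts from the old stacks with fresh images.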